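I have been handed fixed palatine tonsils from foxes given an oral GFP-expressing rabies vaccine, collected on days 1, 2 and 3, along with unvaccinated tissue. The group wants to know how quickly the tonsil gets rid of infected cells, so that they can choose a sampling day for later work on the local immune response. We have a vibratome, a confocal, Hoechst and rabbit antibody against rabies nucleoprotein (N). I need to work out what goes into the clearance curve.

The usual approach would be to fit a decline to green cell counts, but that would mix loss of cells with loss of reporter. GFP and N coincide on day 1. From day 2, N accumulates while some strongly stained cells lack GFP, probably because N inclusions outlast soluble GFP. Requiring both markers misses those same cells. I could end up scheduling the next experiment around clearance that never happened, so N has to define infection.

I will cut systematically sampled slices about 150 µm thick, preserving the surface epithelium where the foci lie. I will stain with anti-N, an Alexa 568 secondary and Hoechst. If I clear the slices, I must check that GFP survives.

I will find foci in tiled overviews of the N channel, since searching in green would restore the bias. Then I will take sequential stacks at 405, 488 and 561 nm, resolving the inclusions.

A nucleated cell counts when its cytoplasmic N exceeds a threshold set from unvaccinated and secondary-only controls. Only then will I measure GFP, tallying double-positive, N-only and GFP-only cells per fox and day. N-only cells should show inclusions, and I will flag debris or signal confined to phagosomes. GFP-only cells need checking for autofluorescence or poor antibody penetration.

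Density is (double-positive + N-only cells) / surveyed volume, including regions without foci. I will plot it against time beside GFP-based density and f, the fraction of N-positive cells lacking GFP. The evidence for this drift is thin and qualitative, so I must measure f each day.

If GFP falls while N holds steady, I will report probable reporter loss and say that these samples do not establish a clearance time. Because N can persist, any claim that the remaining cells still produce virus will need independent evidence.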